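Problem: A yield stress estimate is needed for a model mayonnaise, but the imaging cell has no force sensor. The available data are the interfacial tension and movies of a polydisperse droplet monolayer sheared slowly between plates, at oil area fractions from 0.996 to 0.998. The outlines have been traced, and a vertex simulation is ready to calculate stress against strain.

Remedy: Calibrate the neighbor exchange cutoff before calculating stress. Even non-sticky contacts can collapse while about one junction width remains flat, so waiting for junctions to meet delays yielding and inflates the stress.

Start near twice the classical junction center separation of 2.0√((1−φ)/ρ), with φ the equatorial area fraction and ρ droplets per area. This factor is tentative. Adjust it until simulated and filmed droplets yield at the same elongation, then check against the separation where filmed contacts start collapsing rapidly. Distrust simulations with cutoffs above about 0.3/√ρ.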